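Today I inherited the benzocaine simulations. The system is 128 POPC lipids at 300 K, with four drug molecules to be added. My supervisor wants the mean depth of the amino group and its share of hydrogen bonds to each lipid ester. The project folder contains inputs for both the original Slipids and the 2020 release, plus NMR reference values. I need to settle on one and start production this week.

My instinct is to take the newer files for their better headgroup and glycerol order. But I am measuring against the esters, and the update pulls them to the same depth while making sn-1 order several times worse. An area check would pass either version.

So I will first run two drug-free bilayers with matching settings and 1.4 nm cutoffs. From the angle θ between each C–H bond and the normal, I will get S = ⟨3cos²θ − 1⟩/2, keeping separate NMR errors for sn-1, sn-2 and the headgroup with glycerol. I must not average paired hydrogens, since that would conceal false splitting above 0.02 at sn-1 C2 and C3.

Next I will measure both esters' distances from the midplane. The sn-1 ester should be closer by more than the block-averaged uncertainty of the difference.

I expect to end up with the original and to flag its glycerol contacts as uncertain. I have no direct evidence of how benzocaine responds to the choice, so I will calculate the hydrogen-bond shares under both versions.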